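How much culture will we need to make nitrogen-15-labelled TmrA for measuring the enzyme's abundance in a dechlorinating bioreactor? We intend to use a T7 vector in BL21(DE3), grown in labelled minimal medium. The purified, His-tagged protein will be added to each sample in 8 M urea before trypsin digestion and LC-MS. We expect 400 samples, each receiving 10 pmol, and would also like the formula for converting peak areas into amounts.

The calculation follows from what the instrument detects. On complete digestion, each TmrA chain releases one copy of each unique peptide. Labelled and unlabelled copies elute together and ionize alike, so their peak areas are proportional to the numbers of chains present.

Stock BL21(DE3) can be a poor choice when TmrA is wanted for its activity, and pTrcHisA in DH5α with pRSFDuet-BtuCEDFB is then the place to start. This standard, however, will be unfolded and cut into peptides. Every chain counts equally, whether or not it ever held a cofactor, so the planned host is appropriate.

1. Start with the signals. If c is a peptide's response factor, its light area is L = c × n, where n is the amount of native TmrA. Its heavy area is H = c × s, where s is the amount of standard.
2. Divide one by the other. The response factor cancels, leaving n = s × L/H, or 10 pmol × L/H here. Use several peptides shared by the standard and the mature native protein, and take the median.
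3. Divide n by the reactor volume represented in the digest to obtain a concentration.
4. Add up the standard required. Four hundred samples at 10 pmol each consume 4 nmol. A fivefold allowance for calibration, repeats and handling brings this to 20 nmol.
5. Convert to mass. The requirement in micrograms is 20 times the construct's mass in kilodaltons, which makes about 1 mg for a protein near 50 kDa.
6. Convert to culture volume. With a purified yield of Y mg per litre, you need about 1/Y litres, so one litre suffices at any yield of 1 mg per litre or more.

Grow BL21(DE3) with labelled ammonium chloride as the sole nitrogen source, induce with IPTG and purify on nickel resin under denaturing conditions. Quantify the protein, aliquot it and add 10 pmol to each sample as planned.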